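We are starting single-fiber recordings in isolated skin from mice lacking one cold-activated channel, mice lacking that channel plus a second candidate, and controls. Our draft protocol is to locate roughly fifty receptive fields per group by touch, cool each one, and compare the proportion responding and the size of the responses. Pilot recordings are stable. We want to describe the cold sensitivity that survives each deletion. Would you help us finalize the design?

Keep that protocol as your sole source for the proportion responding, and give all three groups a second, independent search that uses cold to locate the fibers.

The reason is sampling. Finding no examples of a fiber type in n units only limits its share to roughly 3/n, which is 6% at fifty. A scarce type with large cold responses can therefore escape you even though it is sensitive to touch. You would see the same weak responders in both mutants and might wrongly dismiss the second channel. Ordinary mechanical thresholds and conduction velocities would give no warning.

Start by setting the bath to 33–35°C for both searches, with enough flow to rewarm the skin rapidly. Holding at 30–32°C risks obscuring fibers that activate there, and using two baselines would confuse the comparison.

For the cold search, tease filaments down to C-fiber activity with one to five mechanical fields, and adjust the gain on those until small spikes are clear. Carry a 1 cm³ piece of ice slowly across the corium, just clear of the surface. You want an immediate, lively discharge that fades soon after you lift away. Enclose that site with a ring, make sure it is one unit, and wait for it to rewarm. Deliver a 60-second ramp to about 7°C, then check mechanical sensitivity to tell nociceptors from pure thermoreceptors.

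Write down every filament, whether negative, single-unit or multi-unit, and express incidence as positive over tested. Budget 100 or more per mutant, since only a few may be positive.

For each unit, extract total spikes, peak rate, threshold and static fraction. The last is the share of spikes in the near-plateau phase, for example seconds 16–60 if your temperature trace supports that. Display the two samples separately before combining anything, because ice preferentially finds strong responses.

Finally, search each group equally hard before saying a class is reduced. Such small counts remain tentative until an antagonist confirms that the responses depend on the channel.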